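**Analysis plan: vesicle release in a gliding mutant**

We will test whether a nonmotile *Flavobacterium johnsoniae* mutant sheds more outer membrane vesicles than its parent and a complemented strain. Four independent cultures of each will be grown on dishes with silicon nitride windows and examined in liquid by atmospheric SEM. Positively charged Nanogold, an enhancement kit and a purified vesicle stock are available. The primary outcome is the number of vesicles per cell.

**Rationale.** All counts will come from dishes given a membrane counterstain (modified NCMIR staining) after gold labeling. Gold alone can produce excellent cell images while leaving vesicles indistinct, probably because such small surfaces collect too little metal. This could conceal a strain difference. Osmium binds the lipid, thiocarbohydrazide anchors further osmium, and uranium and lead increase contrast.

**Preparation.** Work will take two days in a fume hood, at room temperature unless specified. Three 3-minute distilled water washes will follow steps 2, 3 and 5–9.

1. Fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. Add 6 µM cationic 1.4 nm Nanogold for 20 minutes.
3. Enhance the gold for 10 minutes.
4. Rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
5. Stain for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer.
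6. Add filtered 1% thiocarbohydrazide for 20 minutes.
7. Add 2% aqueous osmium tetroxide for 30 minutes.
8. Incubate overnight at 4 °C in 2% aqueous uranyl acetate.
9. Add 0.4% lead citrate for 2 minutes.
10. Image under about 10 mg/mL glucose, a radical scavenger, at 30 kV and up to about 20,000×.

**Controls.** Purified vesicles will be imaged with and without counterstain, and low counts will be accepted only if the counterstained control is clearly visible. A stained medium-only dish will identify precipitates. Negative-stain TEM will be used to confirm budding.

**Reporting.** For each culture, we will report vesicles per cell and per 100 µm². These describe material retained within roughly 2–3 µm of the film, so total release will require a supernatant assay. Support for the stain is qualitative and limited to one species, and the fraction missed is unknown. We will retain every step because none has been shown to be dispensable.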